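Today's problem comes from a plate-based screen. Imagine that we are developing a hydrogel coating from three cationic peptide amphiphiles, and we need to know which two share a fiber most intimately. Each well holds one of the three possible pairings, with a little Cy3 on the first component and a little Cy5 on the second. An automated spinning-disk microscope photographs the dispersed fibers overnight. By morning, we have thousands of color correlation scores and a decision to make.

Before you sort those scores, ask whether they would survive the dyes trading places. That trade can change both their mean and distribution, even with 5 mol% dye far from the β-sheet segment. The dyes probably disturb each monomer's interactions differently, although that explanation is unproven and no general size or direction is known. Thousands of fibers merely measure a biased value precisely.

So first, make both conjugates of every monomer and prepare each pairing both ways. We need six conjugates and six co-assemblies.

Second, premix in hexafluoroisopropanol, dry, and redissolve in dilute acid. Add base slowly until circular dichroism, or CD, near 220 nm levels off. Work at that plateau, because leftover micelles distort the measurements to come.

Third, compute zero-shift normalized cross-correlation for each fiber, keeping the assignments apart. Here is the crucial decision. If trading dyes reorders the pairings, or moves a mean about as much as pairings differ, imaging cannot rank them. Averaging the assignments is no assured cure, although the pictures can still expose self-sorted fibers or large blocks.

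Fourth, record CD of unlabeled mixtures across compositions at constant total concentration. Calculate θmix − [xθA + (1 − x)θB], where x is A's mole fraction and θA and θB are the pure signals. A deviation beyond replicate error suggests mixing. Additivity suggests segregation, but tells you little when the pure signals are alike.

Fifth, dilute unlabeled equimolar mixtures and each pure polymer 100-fold into D2O, confirming that fibers survive. Using mass spectrometry, which requires distinguishable masses, follow each monomer's fully deuterated fraction from minutes to days. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the fast fraction and k₁ and k₂ as the fast and slow rates. Mixed partners converge, while segregated partners stay distinct, though both may slow. Among segregated pairs sharing a fast monomer, more slowing of that monomer suggests less segregation.

Finally, rank where CD and exchange agree. Stay qualitative, since neither measures block length. Imaging adds support only if both assignments match that order.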